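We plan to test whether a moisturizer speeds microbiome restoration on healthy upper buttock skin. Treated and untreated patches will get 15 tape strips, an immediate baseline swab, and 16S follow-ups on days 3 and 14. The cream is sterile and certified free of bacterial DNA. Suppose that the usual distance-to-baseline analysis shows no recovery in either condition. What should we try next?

Many would blame DNA in the cream, but yours is free of it, and the untreated patches receive none. Look instead at what both conditions share, which is a benchmark collected after the population has been removed. A nearly empty sample takes its apparent composition from reagents and handling, and comparisons against it can hide real change.

At this site, 15 strips can take bacterial DNA below qPCR detection, because the bacteria are concentrated in the outer layers. Both conditions would then seem stuck far from baseline, and you might discard a useful moisturizer. More volunteers or a longer follow-up would not repair that.

Try a shallower reference, preferably before recruiting. Experience elsewhere is mixed, so compare 16S loads at 0, 5, 10 and 15 strips with air-exposed swabs, using your own tape and pressure. Expect to use about 10 for the deep baseline, while still wounding with 15. Reserve one buttock for separate 0-, 5- and 10-strip patches, each swabbed once. On the other, prepare a treated and an untreated wound for every visit. Then score both conditions against that person's surface and deep references.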